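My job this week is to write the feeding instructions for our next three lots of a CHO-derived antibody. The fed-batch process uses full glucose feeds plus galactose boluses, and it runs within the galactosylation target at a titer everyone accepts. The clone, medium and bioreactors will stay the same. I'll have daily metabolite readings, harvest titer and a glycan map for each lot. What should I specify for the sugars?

Seeing galactose on top of full glucose makes me pause. Fed like that, galactose or L-fucose can appear to do almost nothing, even though the same sugar works when it stands in for a large share of the glucose. This isn't seen in every lab, so if I were about to abandon galactose after a disappointing bolus, I would first compare both regimens in our clone.

But am I about to abandon anything? The process meets its glycan target and makes enough antibody. There is no missed effect that I need to recover. It isn't known whether the difference between regimens comes from sugar ratio, total dose or timing, but none of those answers would alter this job. Swapping out glucose would mean new development runs and watching for glucose depletion, all to reach a target we already reach.

I'll carry over the existing bolus amounts and schedule, leave the glucose feeds as they are, and review glycans and titer for each lot in the usual way.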